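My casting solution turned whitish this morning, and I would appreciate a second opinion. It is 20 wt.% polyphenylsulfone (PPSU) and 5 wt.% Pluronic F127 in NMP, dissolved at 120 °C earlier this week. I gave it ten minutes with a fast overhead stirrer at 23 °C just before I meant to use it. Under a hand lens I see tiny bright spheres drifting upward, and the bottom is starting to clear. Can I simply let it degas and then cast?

Mixtures of PPSU, F127 and NMP demix above a temperature that falls as the F127 content rises. With 20 wt.% PPSU and 10–15 wt.% additive, cloudiness on the bench reflects a second liquid phase, and clearing it takes a trip to about −16 °C and back. At your 5 wt.%, however, the solution is single-phase at room temperature. Rising spheres after fast stirring are most likely air, so ordinary degassing is right.

Switch off the stirrer, close the flask tightly and leave it undisturbed overnight. The clear zone should grow upward as the bubbles escape. A viscous dope may need longer, or you can apply gentle vacuum with enough headspace for foam.

Inspect it again with the lens. When it is transparent throughout, pour it slowly from just above the plate to avoid trapping more air, draw the film, and immerse it in your usual water bath.

Leave this batch out of the refrigerator. It would gel near 5 °C, which would only hold the bubbles in place.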